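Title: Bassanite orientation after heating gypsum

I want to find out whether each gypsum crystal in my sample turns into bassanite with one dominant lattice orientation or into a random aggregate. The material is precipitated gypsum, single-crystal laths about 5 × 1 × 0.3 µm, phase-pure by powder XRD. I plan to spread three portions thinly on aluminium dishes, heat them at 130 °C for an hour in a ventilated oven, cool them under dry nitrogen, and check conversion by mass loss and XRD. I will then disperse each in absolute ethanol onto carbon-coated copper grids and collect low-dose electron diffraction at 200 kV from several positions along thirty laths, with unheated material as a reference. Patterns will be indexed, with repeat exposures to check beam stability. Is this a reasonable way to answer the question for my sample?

Electron diffraction works most simply on thin crystals that tolerate vacuum and irradiation, so we should ask how these hydrates will cope. At 0.3 µm, the laths will scatter 200 kV electrons several times, distorting intensities. However, we need only spot positions, and edges should transmit adequately. A shared orientation gives related spot patterns along a lath, whereas a random aggregate gives rings or unrelated patterns.

Water loss deserves more thought. A thin layer at 130 °C may pass beyond bassanite to soluble anhydrite, and the microscope vacuum may remove channel water before our first exposure. Weighing distinguishes the oven products, with about 15.7 percent loss for bassanite and 20.9 percent for complete dehydration. More importantly, soluble anhydrite keeps essentially the same framework of calcium sulfate chains. Emptying or refilling its channels could blur the phase assignment, but is very unlikely to align a random aggregate or scramble an aligned one.

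Could the microscope itself create an oriented product from leftover gypsum? That would require substantial gypsum to survive heating, which XRD would reveal. The unheated reference shows what the instrument does to gypsum, and repeat exposures expose progressive damage. Preparation could also mislead us if the laths dissolved and regrew, but absolute ethanol offers very little water or solubility for that.

Then we have indexing. Bassanite is nearly trigonal, so variants rotated about the chain axis can look alike. That limits a detailed twin analysis, but hardly affects the distinction between dominant and random orientation. Laths lying flat on the grid cannot impose order on their own interiors either, and because each began as one crystal, comparing positions within it tests exactly what we want.

I would go ahead as planned. I am fairly confident that the risk of creating or erasing a dominant orientation is low, because the likeliest unwanted change preserves the framework and the existing checks cover the changes that would not.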